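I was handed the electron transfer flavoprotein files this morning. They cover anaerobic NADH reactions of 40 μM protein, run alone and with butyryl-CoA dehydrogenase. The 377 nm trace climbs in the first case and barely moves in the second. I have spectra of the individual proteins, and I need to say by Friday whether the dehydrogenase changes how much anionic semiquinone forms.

A semiquinone can absorb less when a partner binds, even as its yield rises. Fitting with my free-protein spectra could therefore undercount it. I will preform the radical anaerobically with dithionite, add dehydrogenase without further reductant, and compare the spectrum with the dilution-corrected sum of the separate ones. Electron paramagnetic resonance (EPR) will show whether the radical survives mixing. For yields, I will freeze matched endpoints with and without dehydrogenase and compare their nonsaturating EPR double integrals with spin standards. The precedent is one protein pair, so I must measure both effects here.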